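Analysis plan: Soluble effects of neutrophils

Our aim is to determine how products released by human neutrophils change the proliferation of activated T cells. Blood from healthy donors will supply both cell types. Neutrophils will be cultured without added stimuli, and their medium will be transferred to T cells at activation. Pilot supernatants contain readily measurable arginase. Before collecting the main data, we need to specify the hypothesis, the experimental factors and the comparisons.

Most analysts would begin by plotting proliferation against arginase activity, expecting a downward slope. Yet supernatants rich in the enzyme can either stimulate or suppress. A small stimulatory factor appears within minutes, and arginine loss overtakes it only after days.

Our primary predictor will therefore be conditioning time, sampled at 0.5, 24, 48 and 72 hours and never pooled. We hypothesize enhancement through 24 hours, even without inhibitor, and suppression from about 48 hours in sufficiently dense cultures. Each time will be crossed with densities of 0.25 to 5 million cells/ml and with 0 or 1 mM nor-NOHA from seeding.

The outcome is thymidine incorporation (48 hours of activation plus a 16-hour pulse) divided by the donor's activated medium control. Inhibited values estimate available stimulation, and inhibited minus uninhibited values estimate the arginase effect.

Supporting checks comprise inhibitor-only and arginine-free controls, arginine measurements at transfer and endpoint, dye dilution for increases, and rescue with 500 µM arginine for decreases. Because prior evidence is slim, we will locate the crossover ourselves and compare dialyzed with complete serum.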